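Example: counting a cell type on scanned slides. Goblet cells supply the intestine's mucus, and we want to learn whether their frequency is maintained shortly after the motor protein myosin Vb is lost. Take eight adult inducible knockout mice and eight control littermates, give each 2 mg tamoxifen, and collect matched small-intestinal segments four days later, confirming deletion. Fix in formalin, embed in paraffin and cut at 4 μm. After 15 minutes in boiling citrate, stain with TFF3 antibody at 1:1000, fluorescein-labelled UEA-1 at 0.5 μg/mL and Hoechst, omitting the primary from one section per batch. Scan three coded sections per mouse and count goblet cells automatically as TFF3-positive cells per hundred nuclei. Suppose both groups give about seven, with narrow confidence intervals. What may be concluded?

Counting goblet cells by TFF3 was established in ordinary intestine. It relies on the peptide being concentrated in goblet cells, surviving processing and forming a discrete object that can be assigned to a nucleus. Myosin Vb loss chiefly disrupts apical trafficking in enterocytes, producing inclusions and subapical vesicles. These could confuse a general carbohydrate stain, but give enterocytes no evident reason to make TFF3, and formalin fixation with citrate retrieval suits this intracellular peptide.

The antibody might nevertheless label cells that make no mucin, a possibility that omitting the primary does not test. To conceal a fall from seven to five, such cells would have to supply nearly a third of the knockout count and almost exactly offset the loss. That is unlikely, and would be visible as numerous positive cells lacking goblet morphology. TFF3-positive cells without UEA-1 staining are not evidence for it, because the lectin detects a fucose linkage whose abundance varies with region and microbiota, so true goblet cells can be negative.

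The denominator also deserves thought, since knockout villi shorten and crypts lengthen. If all nuclei are counted and the epithelial share shifted from roughly 70 to 65 percent, seven per hundred would correspond to 10.0 versus 10.8 per hundred epithelial cells. A shift of that size leaves the reading intact, and the existing scans would reveal a much larger one.

The supported conclusion is that the frequency of TFF3-positive goblet cells in the sampled small intestine is maintained, at about seven per hundred nuclei, four days after induction of myosin Vb deletion. The confidence interval for the difference between groups states how large a change is excluded. This describes frequency at that early time, and does not measure goblet cells per villus or mucus secretion.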